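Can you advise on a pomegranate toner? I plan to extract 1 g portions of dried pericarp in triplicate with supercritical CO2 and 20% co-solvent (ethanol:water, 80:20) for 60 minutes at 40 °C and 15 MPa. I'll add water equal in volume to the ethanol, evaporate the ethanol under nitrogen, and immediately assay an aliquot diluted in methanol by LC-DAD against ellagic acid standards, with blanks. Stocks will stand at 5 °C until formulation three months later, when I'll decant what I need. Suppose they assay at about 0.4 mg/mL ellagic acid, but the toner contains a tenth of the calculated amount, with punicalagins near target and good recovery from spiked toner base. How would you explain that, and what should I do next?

The loss is selective, which narrows the possibilities. Punicalagins near target argue against a dilution error, and good spike recovery argues against the toner base hiding ellagic acid from the assay. Oxidation or hydrolysis is also a poor fit, since ellagic acid is fairly stable in a cold, mildly acidic extract, and punicalagin breakdown would tend to release more of it.

Solubility does separate the two. Punicalagins dissolve readily in water, whereas ellagic acid is a flat, strongly crystallising molecule that dissolves to only roughly 0.01 mg/mL, perhaps a few times more with other extract components and residual ethanol. Evaporating the ethanol leaves an essentially aqueous stock at 0.4 mg/mL, far above that limit. An immediate aliquot includes supersaturated material and fine suspended particles, which methanol dissolves, so the first assay reports the full amount. Three months at 5 °C then allows crystals to grow and settle, and decanting leaves them behind. A supernatant of about 0.04 mg/mL is plausible and would account for the whole shortfall.

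The missing ellagic acid is therefore most likely at the bottom and on the walls of the stock containers. To confirm this, the undisturbed supernatant should be assayed, and the sediment and container rinse dissolved in DMSO and assayed separately. About nine tenths of the original amount should be in the solids.

Future stocks should be stored dry, or in a cosmetic glycol shown to hold the required concentration in the cold, and reassayed just before formulation. Existing stocks may be rescued by redissolving the entire contents in a suitable co-solvent, since shaking alone gives only a suspension. The finished toner also needs a cold-storage check, because a target much above 0.01 mg/mL in a mostly aqueous base may precipitate again and require a solubiliser or a lower dose.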